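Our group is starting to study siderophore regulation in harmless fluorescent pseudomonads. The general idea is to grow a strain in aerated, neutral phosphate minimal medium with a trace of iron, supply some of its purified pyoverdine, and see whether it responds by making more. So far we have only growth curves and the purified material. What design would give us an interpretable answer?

An increase is easiest to see when untreated cells make almost nothing, and that depends on which iron salt you choose. At 2 µM, ferric chloride can leave synthesis strongly induced. Against that background, pyoverdine acts as an iron carrier and may appear to suppress production. The same concentration of fresh ferrous sulfate can repress synthesis for two days. Although Fe(II) oxidizes in air, you need not assume that a chelator is required.

Begin with iron-free medium and add pyoverdine at zero and at several doses from 1 to 10 µM. Only then add newly dissolved, filtered ferrous sulfate to 2 µM, so that the iron can bind before it precipitates. Set up ferric counterparts, inoculate lightly, and shake for two days at room temperature. New pyoverdine in µM equals supernatant A400 over 0.019, less the dose, for a 1 cm path.

How widely this holds across strains is unknown. Make sure your ferrous control grows and stays nearly pigment-free, titrating iron if it does not. A rise above it is consistent with positive feedback but does not prove receptor signaling.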